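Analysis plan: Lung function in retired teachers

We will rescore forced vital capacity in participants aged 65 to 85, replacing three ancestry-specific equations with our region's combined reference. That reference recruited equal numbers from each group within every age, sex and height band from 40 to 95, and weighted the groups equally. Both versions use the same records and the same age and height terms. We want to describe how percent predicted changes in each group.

A pooled curve can distort aging, and even leave the range of the group curves, when constant weights let group shares vary with age. Here every group supplies one third of every band, so there is no changing mix to absorb. We will therefore treat the combined reference as an ordinary intermediate curve. Each percentage will be multiplied by old prediction / new prediction, and mean changes will be reported by group and sex. We expect the group with the highest predictions to gain points and the lowest to lose them throughout.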